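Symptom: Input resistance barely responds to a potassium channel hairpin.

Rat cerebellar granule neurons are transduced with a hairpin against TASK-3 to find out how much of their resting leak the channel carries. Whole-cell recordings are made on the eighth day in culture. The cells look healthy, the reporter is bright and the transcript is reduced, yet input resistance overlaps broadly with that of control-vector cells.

Most people would first patch more cells alongside same-day controls. That improves precision but cannot reveal an effect that has not developed. Check culture age instead. Mouse granule neurons stabilise electrically at about two weeks, when DPP6 knockdown changes conductance much more than at days 8–10. That evidence is limited, so find the plateau for your species and target. Pilot both groups near days 10, 14 and 18, continuing if necessary until controls fire repetitively and their resting potential and input resistance stop trending. Fix that window and repeat the comparison there.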